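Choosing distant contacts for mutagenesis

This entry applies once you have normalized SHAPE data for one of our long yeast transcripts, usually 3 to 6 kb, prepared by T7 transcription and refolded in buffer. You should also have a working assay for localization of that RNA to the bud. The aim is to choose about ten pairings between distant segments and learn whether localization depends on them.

Picking protected helices from the SHAPE-directed model is customary, but it can exclude contacts that need proteins or form briefly. The restraints favor whatever dominates after refolding, even in suboptimal samples.

1. Fold and sample the entire transcript twice, with and without SHAPE, because removing the restraints can expose penalized helices. Leave pairing distance unlimited so distant partners can meet.
2. Label helices as shared, SHAPE-only or thermodynamics-only, and rank by pairing probability under each label. Averaging would bury those unique to one fold.
3. Take four, three and three, respectively, so every class gets tested. This split is unvalidated, so record which classes pay off.
4. Never demote a thermodynamics-only helix for reactivity or a local partner, since it may pair differently in cells. Reprobing the same preparation cannot settle this.
5. Assay both single-strand mutants and the compensatory double, relative to wild type. Independent defects multiply, so look for activity clearly above the product and both singles.
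6. Treat unpredicted contacts as unresolved, because standard folding omits pseudoknots.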